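## Poor signal can accompany long BOLD timescales

In smoothed 3T fMRI of ventromedial prefrontal cortex (vmPFC) during television viewing, voxels with a lower temporal signal-to-noise ratio (tSNR) tend to have longer autocorrelation. If you assume that dropout only adds white noise and shortens timescales, you risk treating a possibly inflated estimate as conservative. Results differ between labs, so check the direction in your own data.

Susceptibility artifacts near the sinuses may explain part of the long autocorrelation, but this is not established. Alternatively, cortex there may really be slower, and large, slow, real fluctuations would themselves lower tSNR.

## Check decay time against tSNR

For each voxel, compute tSNR (mean before denoising, divided by temporal standard deviation). Fit a·exp(−bt) + c to autocorrelation out to 100 seconds. Decay time is where the fit reaches 0.1; flag fits that never do.

Plot it against tSNR per participant, within and across the regions you compare. If the relation is flat, keep the unadjusted map. If positive, treat low-tSNR estimates as possibly shortened. If consistently negative, follow the steps below. This detects the relation but cannot separate artifact from slow cortex.

## When lower tSNR goes with longer decay

1. Regress decay time on tSNR across vmPFC voxels, separately in each dataset, and report adjusted and unadjusted maps. This is workable, but is not shown to improve accuracy and may remove real differences.
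2. If you have an independent dataset, ideally from another scanner, correlate the adjusted maps. Expect reproducible structure to remain, although artifacts tied to anatomy can also replicate.
3. Compare vmPFC with primary visual cortex (V1) in the same participants. Unadjusted decay is slower in vmPFC, where it can differ about twofold between datasets while V1 barely changes. This comparison does not control for tSNR, so try repeating it with tSNR-matched voxels, although the benefit is not established.

## Deciding which map to trust

The negative relation occurs in young adults during long runs with 2-second sampling, 3 mm voxels and 6 mm smoothing. It is not established as general beyond one centre, episode and pipeline, or for other regions, rest, other field strengths or other timescale measures.

The usual expectation of shortened timescales holds when added noise is known to be white. When prewhitening a general linear model, use the residual autocorrelation without tSNR adjustment, because it affects inference whatever its source.

When interpreting timescales, measure the relation to tSNR first. If it is negative, favour conclusions that hold with and without adjustment, and report the rest as unresolved.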